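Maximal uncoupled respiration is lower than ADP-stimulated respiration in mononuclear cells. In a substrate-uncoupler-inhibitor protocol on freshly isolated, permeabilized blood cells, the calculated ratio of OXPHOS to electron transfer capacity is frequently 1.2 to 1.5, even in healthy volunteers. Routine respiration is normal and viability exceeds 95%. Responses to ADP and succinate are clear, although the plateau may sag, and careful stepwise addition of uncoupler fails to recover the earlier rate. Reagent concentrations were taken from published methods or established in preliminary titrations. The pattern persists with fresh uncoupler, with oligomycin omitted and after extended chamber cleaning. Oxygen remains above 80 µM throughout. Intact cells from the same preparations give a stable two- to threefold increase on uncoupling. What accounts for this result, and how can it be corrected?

The likeliest cause is too much digitonin, which depresses uncoupled respiration first and ADP-stimulated respiration at higher doses. OXPHOS cannot truly exceed electron transfer capacity on the same substrates, but it appears to when capacity declines during the run. The sagging plateau and good intact-cell response both fit. Published doses transfer poorly between digitonin lots and cell densities, and your preliminary titration may have misled you. In mononuclear cells, the response to digitonin with succinate and ADP is biphasic, and the dose giving maximal respiration is too high for a full protocol.

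To check, run paired chambers through the full protocol with your usual dose and half of it. A steadier plateau and higher uncoupled rate at the lower dose implicate the detergent. Also try 10 µM cytochrome c once the rate sags. A rise of more than about 10 to 15% supports outer membrane damage, but the mechanism is uncertain, so a negative test does not clear digitonin.

I would then make three changes:

- Retitrate digitonin at your working cell density with rotenone, succinate and ADP present, using steps of about 1 µg/mL and waiting several minutes between them. Then test several doses below the peak in separate full runs on healthy donor cells. Choose the one where ADP-stimulated and uncoupled rates are about equal and both remain high. Too little restricts ADP entry and underestimates OXPHOS.
- Keep cell density and digitonin lot constant, and minimize platelet contamination, which changes the amount of membrane binding the detergent.
- Shorten the interval before uncoupling and, if some loss persists, include cytochrome c before both measurements in every sample.

If the rate drops only on adding uncoupler, even with less digitonin, suspect uncoupler inhibition, since the intact-cell optimum may not carry over. Try steps of 0.1 to 0.25 µM. If it sags regardless of digitonin dose and cytochrome c, consider substrate limitation or oxaloacetate inhibition, and use fresh 5 mM pyruvate plus 10 mM glutamate. Also confirm that both rates in the ratio are taken before rotenone.

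You should end up with ratios near 1 in healthy volunteers. If digitonin's working range proves too narrow, try recombinant perfringolysin O, which largely spares mitochondrial membranes. Treat the existing uncoupled rates, and possibly the ADP-stimulated rates, as underestimates, and exclude ratios based on them.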